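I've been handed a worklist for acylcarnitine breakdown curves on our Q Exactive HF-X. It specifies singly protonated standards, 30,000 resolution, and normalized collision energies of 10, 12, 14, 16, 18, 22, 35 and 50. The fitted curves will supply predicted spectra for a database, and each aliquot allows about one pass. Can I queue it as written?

I notice that over half the list depends on small increments near the instrument's minimum. Nominal increments needn't be real ones at the margin of an operating range. If they aren't real here, I'll use up the standards repeating one spectrum, then deposit predictions whose low-energy slopes come from the model alone.

I know that lipid mediators on the HF often plateau below about NCE 18, with an energy floor suspected but not demonstrated. My compounds, polarity and model differ, so I can't simply borrow that number.

I'll begin each pass with replicate scans at 10, 18 and 20. Agreement between the first two lets me delete 12, 14 and 16 and continue at 22, 24, 27, 32 and 40. Disagreement means keeping some lower points, while three matching spectra send me higher. Wherever an edge appears, I'll sample tightly just beyond it and deposit predictions only above it.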